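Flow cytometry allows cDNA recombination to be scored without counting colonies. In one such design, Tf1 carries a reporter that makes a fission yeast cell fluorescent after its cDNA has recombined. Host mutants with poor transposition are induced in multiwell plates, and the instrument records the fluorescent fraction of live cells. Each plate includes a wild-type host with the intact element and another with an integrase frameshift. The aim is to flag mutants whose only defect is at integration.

Reserve additional wells on every plate for several integrase active-site mutants, each verified to accumulate normal protein and to be incapable of integration. These wells define the pass mark. Integrase encourages recombination independently of its catalytic activity, however the recombinants are detected, and a host blocked only at integration still benefits from it. Frameshift wells do not, so expect them to understate the proper reference by about a third. Collecting more events cannot remove that bias.

Subtract the background positive fraction, then divide each well's value by the wild-type value. Average the active-site wells to obtain B, and score each host mutant's normalized value R as R/B. Expect B to be around two-thirds, but establish it with the fluorescent reporter itself. Set the threshold for R a little below B, according to variation among alleles and replicate wells. A mutant level with the frameshift should be investigated for an earlier defect or faulty recombination.

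Passing wells can still conceal low protein, so quantify Gag and integrase and exclude strains with half the normal amount or less. Those remaining are candidates for a late step.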